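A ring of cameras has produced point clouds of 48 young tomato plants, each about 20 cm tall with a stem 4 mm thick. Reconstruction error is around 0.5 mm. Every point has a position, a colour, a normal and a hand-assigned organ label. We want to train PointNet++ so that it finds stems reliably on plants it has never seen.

Write each point as (p, c, n), for position, colour and normal. Each plant grows its stem along one particular path, so with few plants, remembering p may suffice to fit the labels. That memory is useless on a new plant.

To weaken this shortcut while preserving other cues, compute n on the clean cloud and, at every training load, use

(p, c, n) → (p/H + σε, c, n),

where H is plant height and ε holds three independent, unclipped standard normal draws per point. Labels stay fixed, and evaluation uses σ = 0.

Matching reconstruction error gives σ = 0.5/200 = 0.0025. This is an eighth of the stem's width, so the remembered path still works. Hiding it plausibly takes several widths, and four widths gives σ = 0.08. Useful noise can therefore be expected to wreck visible shape.

This mechanism is unproven, so measure the outcome. Train with σ = 0, 0.02, 0.04, 0.08 and 0.12, continuing until seed-averaged validation stem F1 levels off. Take a value on that plateau and verify it on reserved plants. Where overfitting is severe, the gain can be around 15 points.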